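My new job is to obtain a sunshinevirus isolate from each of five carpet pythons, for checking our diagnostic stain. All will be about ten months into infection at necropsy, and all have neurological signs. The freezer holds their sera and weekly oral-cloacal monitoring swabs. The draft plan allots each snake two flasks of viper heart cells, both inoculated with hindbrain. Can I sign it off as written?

Why hindbrain? Presumably because that is where the lesions will be. So the plan treats the worst damage as a map of the living agent. That is a shaky assumption late in any infection, since tissue can stay abnormal when little infectious material remains, and inflammation may do harm of its own.

For this virus, I know that the mismatch is real, even though the immune explanation is only a suggestion. Chronically infected pythons consistently have brain lesions, but their brains are unrewarding in culture. Duplicate flasks would just repeat the same poor bet, and I could finish with no isolates and blame the cells.

Reasoning alone wouldn't tell me where to go instead. Limited experience favours oral-cloacal swabs, then liver and kidney. Some of the swabs' advantage may come from having many dates to choose among, so I shouldn't rely on one taken at death.

I'll rewrite the plan. I will rank each snake's stored swabs by qPCR, including the early ones, because loads generally run lower beyond about seven months. The top swab gets the first flask, once vortexed, clarified and filtered at 0.45 µm, in medium containing antibacterial and antifungal agents. Hindbrain goes into formalin. The second flask gets liver and kidney, pooled, homogenised and clarified.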